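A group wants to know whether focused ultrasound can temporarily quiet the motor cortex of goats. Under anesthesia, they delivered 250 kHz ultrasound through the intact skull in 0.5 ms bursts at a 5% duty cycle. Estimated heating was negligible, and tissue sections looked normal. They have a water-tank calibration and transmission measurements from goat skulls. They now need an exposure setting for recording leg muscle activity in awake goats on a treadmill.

We can derive the setting by following the beam. It crosses the scalp, loses energy at the skull, and reaches the brain. For spatial-peak pulse-average intensity (Isppa), this gives:

In situ Isppa = free-water Isppa × skull intensity transmission.

Temporal-average intensity = in situ Isppa × duty cycle.

Transmission in sheep is about 0.26 at 250 kHz, but this group should use its goat measurements.

Both equations describe the brain, whereas the skin is exposed before skull attenuation. Moreover, anesthesia masks reactions, and histology reveals only damage. Nothing measured so far therefore establishes what an awake animal will accept. Most awake sheep may shake their heads or move suddenly at previously uneventful settings, despite low duty cycles and equipment training. Scalp sensation is a plausible but unproven cause, and it need not involve pain.

It follows that tolerance must be observed directly:

1. Before collecting data, give each awake goat about ten seconds of the suppressive pulsing. Test any excitatory scheme separately with five bursts.
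2. If the goat reacts, lower the intensity and retest until it stays undisturbed. In sheep, one plans for about a third of the anesthetized setting, roughly 5 W/cm² in situ, and occasionally a tenth. That guidance rests on little evidence, so these tests must establish the values for goats.
3. Because doses now differ between animals, record each one and match it in that animal's off-target control. Randomize on-target, off-target and no-ultrasound sessions, and exclude unrelated movement using video.
4. Because a tolerated dose might be ineffective, record bilateral electromyography during steady walking, before, during and after a minute of sonication. For each 30-second segment, calculate 100 × (mean rectified amplitude − baseline) / baseline.

Suppression appears as a reversible decrease opposite the sonicated hemisphere that is absent in controls. It may amount to only a few percent, which head shaking could easily obscure.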